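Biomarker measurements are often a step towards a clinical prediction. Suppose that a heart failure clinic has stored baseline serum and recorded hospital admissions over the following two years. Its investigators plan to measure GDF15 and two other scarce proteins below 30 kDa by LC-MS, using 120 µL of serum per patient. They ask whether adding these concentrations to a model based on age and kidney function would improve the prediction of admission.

The answer depends first on whether the proteins survive sample preparation. If a large and variable share is discarded, a useful marker can appear uninformative, and no regression will restore it.

Small proteins can be separated from the serum bulk with acetonitrile, but the diluent decides whether this succeeds. In serum diluted with water, there is a narrow range, near 60–65%, where abundant proteins are insoluble and small ones remain dissolved. The habitual choice of PBS or phosphate closes that range by making the small proteins precipitate earlier. A supposedly protective 50% leaves considerably more albumin. Adding urea to free bound markers is also misguided, because acetonitrile partly denatures proteins anyway and urea may help albumin stay soluble.

The work therefore proceeds in this order.

1. Combine 120 µL of pooled serum with 120 µL of pure water, and mix in 360 µL of acetonitrile to make 60%.
2. Apply bath sonication for 10 minutes at 20 °C, followed by centrifugation for 10 minutes at 12,000 × g.
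3. Recover and vacuum-dry the supernatant. Concentrations around 1 ng/mL may call for size exclusion before digestion.
4. Repeat across 45–70% at intervals of five points, since evidence for the window is limited and serum carries its own salt. Track albumin by staining and each marker by immunoblot, in the pellet as well as the liquid.
5. Fix the lowest percentage that removes albumin while sparing all three markers. Should none succeed, dilute further with water.
6. Determine recovery by comparing intact markers spiked into serum with equal amounts spiked into finished supernatant. Labelled peptides added at digestion miss precipitation losses.
7. Establish each marker's precision with replicate preparations, then process all patients identically.

Only then should models with and without the markers be compared. Measurement scatter of roughly a third is plausible and tends to weaken associations, so a negative finding must be read alongside that marker's recovery and precision.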